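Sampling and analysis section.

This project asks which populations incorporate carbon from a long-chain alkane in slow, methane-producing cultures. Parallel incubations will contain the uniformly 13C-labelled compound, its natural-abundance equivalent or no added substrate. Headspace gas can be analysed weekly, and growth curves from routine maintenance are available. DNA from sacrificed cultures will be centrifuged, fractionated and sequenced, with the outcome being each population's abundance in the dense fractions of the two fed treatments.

The trigger for sacrifice is 65% conversion, assessed separately for each treatment. Every week, conversion is calculated as (culture methane − no-substrate methane) / theoretical methane. An alkane with n carbons yields (3n + 1)/4 moles of methane per mole.

When the natural-abundance cultures reach the trigger, they are harvested and frozen. The 13C cultures continue until they reach it themselves, and the timetable allows them twice the customary duration. Maintenance curves cannot set their endpoint, because growth on an almost wholly 13C alkane may trail by a month or two, however small the usual kinetic effect. Stopping both together could leave true degraders weakly labelled and confound isotope treatment with community development.

A final gas reading confirms that the compared cultures are equally advanced. Populations are reported as assimilators only when their dense-fraction abundance exceeds that in the equivalent control, with a cross-feeding caveat wherever methane has levelled off.

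This slowdown is unexplained and rests on few observations, so no fixed offset is assumed. If the weekly curves agree, both treatments will be collected together.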